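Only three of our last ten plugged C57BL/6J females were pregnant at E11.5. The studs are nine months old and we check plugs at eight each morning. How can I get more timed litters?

I'd replace the studs first. Three in ten is low even for C57BL/6J, and males of nine months can still plug while their fertility slips. However, a plug only proves mating, so the females matter too.

- Use males aged three to six months, housed singly for a week or two, proven with a litter and rested for a few days between plugs.
- Choose females aged 8 to 16 weeks with a swollen, pink, moist vaginal opening, since those in proestrus or estrus are likeliest to conceive. Soiled male bedding three days beforehand brings more into season together.
- Add one or two females to the male's cage in late afternoon. After plugging, keep them somewhere quiet and away from unfamiliar males, whose scent can block implantation.

Your eight o'clock check is fine, as late checks miss plugs rather than create false ones.

The quickest diagnosis is to sort your records by stud. If failures cluster, retire those males. If young, proven males also fail, look for night lighting, vibration or diet changes. Resorption sites in the empty uteri would point to loss after implantation.

Meanwhile, set up extra pairs and weigh females at plugging and E10.5. A gain of 2 g or more usually means pregnancy, so you can spare and reuse the others.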